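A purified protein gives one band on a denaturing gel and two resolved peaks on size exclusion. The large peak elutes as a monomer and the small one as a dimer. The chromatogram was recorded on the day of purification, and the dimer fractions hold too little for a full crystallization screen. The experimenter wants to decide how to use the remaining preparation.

Concluding that dimer will always be scarce mistakes a snapshot for an equilibrium.

For two monomers forming a dimer, d[D]/dt = k_on[M]² − k_off[D]. Two peaks survive only if exchange is slow relative to the run, which has two consequences.

First, recently concentrated protein may still be approaching [D] = [M]²/K_d, so a minor dimer can become dominant over days. Therefore, hold a third to a half at 4 °C and several mg/mL while separating and screening the rest. From identical daily injections over at least three days, calculate f = dimer area/(monomer area + dimer area). Fractionate the reserve when f plateaus. Abandon ageing if f never moves or the protein deteriorates.

Second, an isolated pool drifts back towards a mixture by the same equation. Only one species may crystallize, so separation must come last. Pool each peak without the valley and set identical screens immediately, matching mg/mL and temperature. Flash-freeze the surplus.

The equation cannot predict which species crystallizes, and an advantage over mixtures is unproven. Screen both, and measure their drift by reinjection after one and three days.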